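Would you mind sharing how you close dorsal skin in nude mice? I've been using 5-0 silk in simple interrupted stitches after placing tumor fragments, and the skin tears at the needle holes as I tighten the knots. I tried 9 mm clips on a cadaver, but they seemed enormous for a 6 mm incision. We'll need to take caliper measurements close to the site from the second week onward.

For a 6 mm incision I would use tissue adhesive, such as Vetbond. It avoids needle holes and usually sloughs within 7 to 10 days, in time for calipers.

- Place the fragment in a pocket 10 to 15 mm from the incision, so it cannot slip out and the scar stays clear of your measurements.
- Blot the edges dry and bring them together with fine forceps.
- Apply one small drop on top and hold for about 30 seconds. A fine pipette tip helps control the amount. Keep glue out of the pocket, where it can leave a lump resembling tumor.

If the wound gapes, use two interrupted stitches of 6-0 polypropylene or nylon on a fine taper needle, 2 to 3 mm from the edges. Your tearing most likely comes from overtightening or shallow bites, made worse by the drag of braided silk. Tighten only until the edges touch, then lock with square throws. You are right about the 9 mm clips, although 7 mm ones are a reasonable choice for large cohorts. Remove stitches or clips at 7 to 10 days.

Check that your protocol covers adhesive, and inspect daily for the first few days, when reopening is likeliest.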